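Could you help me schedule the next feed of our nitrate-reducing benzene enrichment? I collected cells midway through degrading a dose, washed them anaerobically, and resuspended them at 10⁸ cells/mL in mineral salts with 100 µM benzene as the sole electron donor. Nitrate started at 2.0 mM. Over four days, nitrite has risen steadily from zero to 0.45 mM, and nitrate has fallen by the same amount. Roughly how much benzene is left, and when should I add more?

You can estimate this from ordinary stoichiometry. Nitrite misleads when a mixed enrichment is heavily diluted into medium with vitamins or other organic additives, because other members can reduce nitrate well before the degraders become active. Your suspension consists of dense, already active, washed cells with only benzene to oxidize, so that explanation does not apply.

1. Establish the reaction product. Your nitrite gain equals your nitrate loss, so reduction is stopping at nitrite and each nitrate accepts two electrons.
2. Choose the yield. Complete oxidation of benzene releases 30 electrons, giving 15 nitrite per benzene. Allowing for biomass formation lowers this to about 10. Use both values to bracket the answer.
3. Convert the reading. Dividing 450 µM by 15 gives 30 µM benzene consumed, while dividing by 10 gives 45 µM. About 55–70 µM therefore remains. This treats your dose as total benzene per liquid volume. If 100 µM was only the dissolved concentration, add the headspace reserve to the starting amount.
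4. Estimate the timing. Consumption averages roughly 8–11 µM per day. At that pace, the dose would run out between about day 9 and day 13, so plan to feed around day 8.
5. Budget the nitrate. Each 100 µM dose requires about 1.0–1.5 mM when nitrite is the product. Your starting supply covers this dose, but you should replenish it with the next one.
6. Repeat your usual anion measurements just before feeding and update the estimate. The same conversion holds while nitrite gain continues to match nitrate loss. Accumulated nitrite can inhibit the culture, so exchange the medium if activity declines as it builds up.

For your records, enter approximately 30–45% consumed at day 4, estimated from nitrite. That is precise enough to schedule a feed.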